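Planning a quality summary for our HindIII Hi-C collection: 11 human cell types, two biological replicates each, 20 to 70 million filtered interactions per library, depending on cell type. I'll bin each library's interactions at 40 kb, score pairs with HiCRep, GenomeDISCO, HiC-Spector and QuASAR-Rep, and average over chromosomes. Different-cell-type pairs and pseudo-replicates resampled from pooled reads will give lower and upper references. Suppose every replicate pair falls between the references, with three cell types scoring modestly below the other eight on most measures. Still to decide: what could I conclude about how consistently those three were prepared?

My first thought is that lower scores suggest less consistent preparation, but I need to ask what else differs between these cell types, and depth varies 3.5-fold. At 40 kb, the human genome has roughly 75,000 bins, so 20 to 70 million interactions give only a few hundred to about a thousand contacts per bin, spread across many partners. Away from the diagonal, most entries will be zero or very small. Two equally good libraries will therefore agree less at 20 million than at 70 million through sampling alone.

Is that enough to matter? I only need to explain a modest gap, and at these depths sampling could plausibly supply all of it. Smoothing in HiCRep and GenomeDISCO reduces the dependence without removing it. Agreement among the measures doesn't reassure me much, because they all read the same sparse matrices, and averaging chromosomes won't remove a bias that they share.

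I also wonder whether the references protect me. They show that replicates are more alike than different cell types, but a common upper and lower band doesn't correct the ranking within it. Pseudo-replicates would help with that only if matched to each pair's cell type and depth. I haven't been told that the three are the shallowest, though that is the first thing I would check.

As planned, I could say that all eleven pairs show the expected replicate similarity, but not that those three were prepared less consistently. I would downsample every library to the same count, about 20 million, ideally matching intrachromosomal counts since those drive the scores, then rebuild the references at that depth and rescore. If the gap vanishes, depth explains it. If it persists, and those pairs also sit further below their own pseudo-replicates, they really are less concordant, although that could reflect culture variation as well as library preparation.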